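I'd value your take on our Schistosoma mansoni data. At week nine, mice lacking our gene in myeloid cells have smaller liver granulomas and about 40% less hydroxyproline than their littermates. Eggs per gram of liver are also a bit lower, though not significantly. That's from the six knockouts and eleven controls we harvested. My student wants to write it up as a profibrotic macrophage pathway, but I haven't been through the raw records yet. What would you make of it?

I'd first ask why there are six knockouts and eleven controls. It may just be the breeding, but if the groups started out equal, you could be studying the lightly infected survivors of a harmful deletion. Myeloid IL-4 receptor alpha knockouts, for example, die during acute schistosomiasis.

I'd check these in order:

1. Account for every infected mouse, including deaths, culls and exclusions. Knockout losses or weight loss around weeks six to eight would point towards a protective role for your gene, so look at gut pathology and liver injury.
2. Plot hydroxyproline against egg burden for each mouse, and compare worm pairs if you have them. A nonsignificant egg difference with six animals could still explain much of the effect. Less collagen at comparable burdens would be far more convincing.
3. Confirm that granulomas were measured blind around single viable eggs, that sexes and cohorts were balanced, and that the hydroxyproline difference holds per whole liver.

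If all that holds, you have good initial evidence that the gene promotes fibrosis through myeloid cells, although assigning it to macrophages needs more, particularly if your Cre also hits neutrophils. I'd repeat before writing, with survival and weights recorded. If knockouts were lost, use fewer cercariae and add a harvest before the deaths began.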